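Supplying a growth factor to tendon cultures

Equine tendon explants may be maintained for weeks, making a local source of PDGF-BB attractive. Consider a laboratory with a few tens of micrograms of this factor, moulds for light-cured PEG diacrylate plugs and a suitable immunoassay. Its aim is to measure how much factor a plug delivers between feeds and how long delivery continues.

Finish curing and washing the plugs before introducing any growth factor. Mixing it into the precursor seems economical, but at tens of micrograms per millilitre nearly all of a protein can become undetectable, probably through radical reactions. Rehearsals with abundant model protein conceal this loss.

Prepare 10% PEG diacrylate (4 kDa) in PBS containing 0.5% Irgacure 2959 and 5% 3-sulfopropyl acrylate potassium salt (SPAK). Expose it to 365 nm light for ten minutes under oxygen-free conditions. Wash for five days, sterilise and rinse three times. Incubate each plug for 24 hours at 37 °C in five cast volumes of factor, initially at 2 µg/mL. Assay the leftover liquid alongside a plug-free control to establish uptake, then follow release through complete medium exchanges.

The bath concentration adjusts dose, while SPAK adjusts duration by attracting basic proteins. Acidic proteins are unlikely to be retained well. Although PDGF-BB is basic, prolonged delivery by this route is established only for IL-4 in vitro. Confirm both release and late biological activity at the intended dose before committing explants.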